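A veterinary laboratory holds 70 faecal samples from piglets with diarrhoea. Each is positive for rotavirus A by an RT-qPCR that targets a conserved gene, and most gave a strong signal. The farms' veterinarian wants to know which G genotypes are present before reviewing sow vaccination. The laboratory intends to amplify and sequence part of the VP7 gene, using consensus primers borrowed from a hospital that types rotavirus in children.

A sequence requires both enough template and primers that bind it. Screening a conserved gene establishes only the first. Binding depends on lineage, and primers chosen for human viruses may fit pig viruses poorly. Among strong samples, therefore, yield ≈ Σ (lineage share × chance that lineage amplifies). One common, mismatched lineage can sink the total despite abundant RNA.

To raise every term, align recent local pig sequences by lineage, design one pair each for about 200 informative bases with closely matched 3′ ends, and pool them. The gain here is unproven, so pilot every lineage.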